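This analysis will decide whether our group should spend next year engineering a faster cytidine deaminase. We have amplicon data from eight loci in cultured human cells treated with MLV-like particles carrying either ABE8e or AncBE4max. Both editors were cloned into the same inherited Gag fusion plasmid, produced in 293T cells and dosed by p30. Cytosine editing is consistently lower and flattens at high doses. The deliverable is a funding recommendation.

The recommendation depends on whether enough cytosine editor reaches the particles. Equal p30 does not mean equal editor, since helper Gag-Pol forms particles without cargo. Native Gag codons can limit production of the entire fusion, and a fast enzyme such as ABE8e may conceal this. Even the plateau could reflect uptake saturated by underfilled particles. We will settle supply before judging catalysis.

1. We will synthesize the AncBE4max fusion's Gag with human-optimized codons, encoding the same protein. The editor, tag, cleavage site, export signals, localization signals and helper will be left alone.
2. Original and recoded particles will be made concurrently. Each 75 cm² flask will initially receive 4,400 ng guide, 3,375 ng helper, 1,125 ng fusion and 400 ng envelope plasmid.
3. Cas9 and p30 ELISAs will give editor per p30, our measure of loading. Particle counts will be approximated as 0.2 × p30 molecules / 1,800, on the assumptions of 20% particle association and 1,800 copies per particle.
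4. Dose curves for both will precede a matched-dose comparison, paired across the eight loci.

If loading and editing both increase, supply was a constraint, and we will reassess the need for engineering against the recoded baseline. If loading does not increase, we will defer the decision while checking fusion expression and titrating its ratio to helper. If loading increases but editing does not, we will examine guide loading, release, uracil repair and deaminase activity, and recommend funding if the deaminase is implicated.

A roughly twofold gain in cargo is plausible, but it may close only part of the editing gap. Evidence for recoding is limited and does not rank it against a faster deaminase. Our recommendation will specify the formulation on which it rests.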